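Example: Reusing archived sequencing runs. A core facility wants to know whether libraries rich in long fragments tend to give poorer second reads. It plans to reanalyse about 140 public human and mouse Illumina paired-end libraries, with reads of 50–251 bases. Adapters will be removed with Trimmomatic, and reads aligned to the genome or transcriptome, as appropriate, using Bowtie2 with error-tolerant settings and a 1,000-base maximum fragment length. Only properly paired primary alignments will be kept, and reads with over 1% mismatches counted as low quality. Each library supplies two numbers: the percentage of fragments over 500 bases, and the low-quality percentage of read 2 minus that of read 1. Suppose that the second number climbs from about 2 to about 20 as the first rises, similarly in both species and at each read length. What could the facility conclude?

Both numbers come from Bowtie2, so let's ask whether processing could manufacture the link. Tolerant settings admit some wrong alignments, but we subtract read 1 from read 2, and the aligner treats mates essentially alike. Misalignment, genuine variants and transcript isoforms should therefore largely cancel. Producing an 18-point rise would require false mismatches concentrated in one mate and tracking fragment length against both kinds of reference, which is implausible.

Next, what do the cleanup steps remove? Adapter trimming mainly touches inserts shorter than the read, far below 500 bases. Proper pairing and the 1,000-base cap discard the worst second reads and longest fragments, which would more likely flatten our trend than create it. The 1% cutoff means one mismatch in a short read but three in the longest, yet we see the rise at each read length.

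We can conclude that libraries richer in long fragments do tend to give poorer second reads relative to their first. That fits the chemistry, since long templates form more diffuse clusters and must be resynthesised before read 2. The association answers the facility's question, although attributing it to length itself would be firmer if we compared long and short fragments within each library.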